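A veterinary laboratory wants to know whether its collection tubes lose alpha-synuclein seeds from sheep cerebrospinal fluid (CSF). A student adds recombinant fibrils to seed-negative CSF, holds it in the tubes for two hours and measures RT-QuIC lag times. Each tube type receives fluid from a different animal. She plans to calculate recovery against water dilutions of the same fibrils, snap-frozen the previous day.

**1. Why might a tube that loses nothing show poor recovery?**

Her standards may have sped up. Freezing and thawing fibrils in water can cut lags after one round and further after five, with dilute standards most affected. No comparable change is apparent in CSF. Apparent/true concentration equals 10^(−Δt/b), where Δt is the sample's delay at equal dose and b is the lag added per tenfold dilution. A delay equal to b makes complete recovery look like 10%.

**2. Would fresh water standards solve the problem?**

They would solve only part of it. CSF can quicken or slow the reaction, with the direction varying among laboratories. She should spike several animals' fluid and water identically, and consider quantities across animals approximate.

**3. How should she redesign the work?**

She should use one negative CSF pool for all tubes and standards, spiked freshly from single-use concentrate. Because the freezing evidence is slim and may not transfer to sheep fluid, she should also compare whole series in each diluent after zero, one and five rounds.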